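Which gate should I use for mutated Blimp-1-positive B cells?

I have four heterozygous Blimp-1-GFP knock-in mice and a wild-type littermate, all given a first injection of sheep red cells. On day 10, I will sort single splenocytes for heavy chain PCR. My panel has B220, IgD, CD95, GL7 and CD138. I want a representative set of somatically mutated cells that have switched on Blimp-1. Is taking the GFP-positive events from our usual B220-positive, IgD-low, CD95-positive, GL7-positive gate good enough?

That gate will miss some of them. Germinal center cells appear to lose GL7 as Blimp-1 rises, so requiring GL7 favors the early stages. Simply ignoring GL7 admits dim, mostly germline cells, so read the two signals together.

Gate B220-positive, IgD-low, CD95-positive cells and plot GL7 against GFP. Set the GFP threshold on your littermate's germinal center cells. Divide the positive range into dim and bright, using CD138, which appears mainly on bright cells, to place the line.

Collect GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells. Discard GL7-negative dim cells. Also discard conventional B220-intermediate, CD138-positive plasma cells, which are mostly unmutated this early. Don't reject cells on CD138 alone, because late germinal center cells express it too. Index-sort so you can refine that border afterward.

The evidence is limited, especially for the GL7-negative dim fraction, so sequence a few cells from every fraction, including the rejects. Keep fractions in which most cells carry more mismatches than follicular B cells, which show your background error.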